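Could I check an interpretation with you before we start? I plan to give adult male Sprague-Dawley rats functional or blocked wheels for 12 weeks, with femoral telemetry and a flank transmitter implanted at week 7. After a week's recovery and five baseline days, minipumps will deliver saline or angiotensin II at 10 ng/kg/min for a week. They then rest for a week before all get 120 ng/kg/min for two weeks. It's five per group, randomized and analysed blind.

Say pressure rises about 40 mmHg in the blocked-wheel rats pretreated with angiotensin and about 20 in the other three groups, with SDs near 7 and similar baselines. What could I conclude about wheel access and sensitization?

Let's write up the two contrasts. With blocked wheels, pretreatment adds 40 minus 20, or 20 mmHg, to the later response. With functional wheels it adds about zero. Our question concerns the difference between those effects, and with five rats per group and an SD of 7, its standard error is about 6.3 mmHg. That gives us an interaction of 20 mmHg, a rough 95% interval of 7 to 33, and p near 0.006.

Now we should ask whether the rats keep running. Femoral surgery, a flank transmitter and pumps could all reduce wheel use. We would expect a dip after surgery with substantial recovery, and they already have seven weeks of running behind them. More importantly, less running would make the functional and blocked groups more alike, which would tend to shrink the interaction. It could muddy a null result, but it hardly explains this positive one.

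Could running differ between the two functional-wheel groups? Both get the same operations and pumps, and 10 ng/kg/min is a low dose with little or no pressor effect, so a large difference is unlikely. If pretreated rats did run less, we would expect less protection, again working against the pattern. Revolution counts would help describe the exercise, but our randomized comparison is about access and holds without them.

So we could conclude that low-dose angiotensin II sensitized the later pressor response in blocked-wheel rats, and that functional wheel access markedly reduced that sensitization. Since both saline groups rose by 20 mmHg, the pattern points to an effect on sensitization, with no evident general blunting of the angiotensin response. We would report no detectable sensitization with wheel access, while noting that the interval, roughly plus or minus 9 mmHg, allows a small remainder. That applies to these male rats and leaves the mechanism open.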